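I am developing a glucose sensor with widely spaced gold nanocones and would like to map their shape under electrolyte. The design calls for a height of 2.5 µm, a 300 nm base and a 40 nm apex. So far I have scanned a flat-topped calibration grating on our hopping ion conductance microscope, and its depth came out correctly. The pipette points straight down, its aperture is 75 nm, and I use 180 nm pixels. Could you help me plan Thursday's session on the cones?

Arrange an angled mount before Thursday, because your present setup may show no cones at all. The grating has terraces that face the pipette and choke off its current. Your cones offer almost nothing but steep wall, which can leave the current above the setpoint all the way down to the electrode. You could lose the full 2.5 µm where you would ordinarily expect just a fatter peak.

**Confirm the risk.** The taper from vertical is arctan[(base width − apex width)/(2H)], with H the height. You have about 3°, and an apex below the aperture size and well below the pixel pitch. Together these suggest a nearly flat trace. Adding pixels will not strengthen the response to a wall.

**Aim at the walls.** Lean the pipette to, say, θ = 40° above the electrode, and make sure that it hops along that same line.

**Leave room.** For separated cones, plan on withdrawing more than H/sin θ, which is about 3.9 µm. Roughly H/tan θ, or 3 µm, behind each cone will be inaccessible, so repeat the scan after rotating the electrode.

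**Convert the data.** Cones will look like stairs until you correct the slope and rotate the coordinates. Call distance back along the pipette w and distance along its upward perpendicular u. The height above the electrode is then w sin θ + u cos θ.

**Validate the result.** Rescan your grating at 40°, as the vertical noise figure may be optimistic. Check cone outlines and separations against electron micrographs.

There is little evidence on exactly how steep a wall must be to disappear, or on whether the pipette touches it in passing. Start with a spare array already characterized by electron microscopy, try your aperture, setpoint and pixel pitch there, and image it again to look for bent cones.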